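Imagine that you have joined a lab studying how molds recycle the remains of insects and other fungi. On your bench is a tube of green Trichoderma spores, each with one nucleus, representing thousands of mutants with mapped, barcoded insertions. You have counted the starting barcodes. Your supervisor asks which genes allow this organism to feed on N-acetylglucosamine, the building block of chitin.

Now, if you trained on yeast, you are already reaching for a flask. But yeast cells part company and get stirred around. Hyphae stay attached and fuse, and we suspect that a few fortunate germlings end up supplying much of the DNA. Whatever the cause, your replicate scores may correlate at about 0.1.

So pour plates. Put spores on, let the fungus grow, and take new spores off. That should get you to around 0.6. Keep some of the original spores, mix each harvest well, and count barcodes. Divide each barcode's final share by its initial share, take log base two, and average for each gene.

You may object that we are now measuring sporulation too. We are, and that is why you pour matching glucose plates. A mutant that is simply bad at making spores fades on both media. You want those depleted relative to both the start and glucose.

Our experience here is limited to one species, so start small, make sure your medium permits sporulation, and see whether your replicates agree.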